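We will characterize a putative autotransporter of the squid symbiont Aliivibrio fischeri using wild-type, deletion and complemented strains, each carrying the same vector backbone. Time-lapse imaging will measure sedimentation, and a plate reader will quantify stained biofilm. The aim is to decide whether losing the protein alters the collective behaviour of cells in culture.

If both endpoints are negative, pellet dispersal will be tested before any conclusion is drawn. Settling and staining overlook this effect for two plasmid-expressed adhesins in a Photobacterium damselae strain. Whether a native Aliivibrio gene acts similarly is an open question.

Late-exponential cultures will be diluted with medium to OD600 0.5, and 5 mL aliquots spun in 15 mL tubes (4 °C, 3,220 g, 5 minutes). Undisturbed pellets will roll beneath their supernatant at room temperature and 33 rpm. Supernatant OD600 will be measured in triplicate at 0, 30, 45, 60, 90 and 120 minutes. A pilot will seek other spins and times if wild-type release is not gradual.

Fully resuspended totals must agree before curves are interpreted. Curve areas from at least three independent experiments will enter a one-way ANOVA with Tukey's test.

Gradual, indistinguishable curves, with surface localization confirmed, will be reported as no detected effect in these conditions. If deletion consistently speeds release and complementation reverses it, we will report that the protein increases resistance to dispersal.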